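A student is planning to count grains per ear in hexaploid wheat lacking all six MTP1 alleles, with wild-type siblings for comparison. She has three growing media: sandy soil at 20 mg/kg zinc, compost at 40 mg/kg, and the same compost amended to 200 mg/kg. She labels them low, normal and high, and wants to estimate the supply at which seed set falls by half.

Grain number is approximately floret number multiplied by the chance that a carpel functions and the chance that it receives viable pollen.

Both chances depend on floral zinc, which reflects what travels up the stem minus what the nodes retain. Losing MTP1 removes that buffer, so plain compost roughly triples floral zinc and drives both chances to about zero. Donor pollen repairs only one factor, leaving the product at zero. Even at 20 mg/kg, expect tall plants without selfed grain.

All three treatments therefore lie beyond the threshold, and three zeros cannot locate a midpoint. The series must start far lower, which means controlling each zinc source:

1. Remove carryover by washing seedling roots completely clean.
2. Remove the soil reservoir by planting both genotypes in equal volumes of sand and perlite.
3. Limit input to 0.005 µM ZnSO₄ in otherwise complete feed, given three times weekly to maturity.
4. Pilot higher doses in that same medium to bracket the decline.

Evidence for this baseline is limited and intermediate doses are untested, so she should confirm that baseline knockouts set seed like their siblings.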